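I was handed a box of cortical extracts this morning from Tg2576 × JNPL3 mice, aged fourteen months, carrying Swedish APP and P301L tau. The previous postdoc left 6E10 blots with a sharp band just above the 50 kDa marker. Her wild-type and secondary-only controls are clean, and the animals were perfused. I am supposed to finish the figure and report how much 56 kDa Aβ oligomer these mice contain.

Run JNPL3-only cortex beside these samples before labelling that band. I need human tau without human APP, because such lysate can produce a roughly 55 kDa band with 6E10, and I could never separate that from 56 by size.

Do her controls cover this? They don't. Wild-type lacks both transgenes, while perfusion and omitting primary address mouse IgG. If 6E10 binds tau, everything would look exactly as it does.

I'll request fourteen-month littermates, extract them identically, and add Tg2576-only, wild-type and synthetic Aβ lanes. One duplicate gets secondary alone. Another gets a total human tau antibody, since I can't trust an empty JNPL3 lane containing less tau than my extracts.

If JNPL3 gives the band, I'll withhold it from the Aβ total pending identification. I won't subtract one lane from another, as their tau loads may differ.

I shouldn't assume the outcome. The warning rests on an unquantified sighting in PS19, with tau never confirmed as the source. Tau versus mock immunodepletion, followed by Aβ end-specific antibodies, should help me decide.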